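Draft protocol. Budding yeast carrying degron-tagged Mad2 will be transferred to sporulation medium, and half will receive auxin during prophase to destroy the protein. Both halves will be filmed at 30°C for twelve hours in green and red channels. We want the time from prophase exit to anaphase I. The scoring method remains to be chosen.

Comments. Whichever event you choose must mean the same thing in treated and untreated cells. A label trusted in one setting can catch extra states in another. Sugar probes for counting bacteria-specific B cells stain unrelated B cells too, probably through sugar-binding receptors, and inflate the tally.

The standard choice here, nucleolar Cdc14 release, could similarly catch cells before anaphase and overstate any acceleration. It often precedes metaphase I kinetochore splitting in mad2Δ and mad1Δ, but not mad3Δ, for reasons unknown. Depletion may reproduce this, along with those deletions' slow approach to their shortened metaphase.

1. Image Rec8-GFP with Mtw1-tdTomato.
2. Record prophase exit when dispersed kinetochores regroup, and metaphase entry when the cluster divides.
3. Record anaphase at the first abrupt, sustained fall in bulk Rec8, checking that poleward separation accompanies it in both halves.
4. Report both intervals beside their sum.
5. Before relying on Cdc14, test in a companion strain whether auxin makes release precede splitting.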